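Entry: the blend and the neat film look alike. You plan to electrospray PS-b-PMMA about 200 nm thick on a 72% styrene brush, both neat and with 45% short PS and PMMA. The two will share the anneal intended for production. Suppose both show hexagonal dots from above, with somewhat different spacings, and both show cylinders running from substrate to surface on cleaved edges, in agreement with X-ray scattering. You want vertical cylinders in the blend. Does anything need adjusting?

Hexagonal dots appear when upright cylinders meet the top surface and are seen end on. A cleaved edge shows the same cylinders from the side, and scattering samples a much larger area. When all three agree in this way, the film is vertically oriented, and the usual brush rule holds under your conditions. A difference in spacing is ordinary on adding homopolymer and does not signal an orientation fault.

Trouble arises when a brush is accepted for a heavily blended film on the strength of the neat copolymer rule alone. In roughly 300 nm electrosprayed PS-b-PMMA with about half very short homopolymer, well-ordered cylinders can lie horizontally on a brush near 70% styrene. That is why the actual blend must be examined below its surface.

Here the cleaved edge of your own blend, after your production anneal, would already supply that evidence. There would be no departure to explain and nothing to gain from screening other brushes.

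Record the formulation, brush preparation, thickness and anneal, keep them fixed, and proceed with the 72% styrene brush.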